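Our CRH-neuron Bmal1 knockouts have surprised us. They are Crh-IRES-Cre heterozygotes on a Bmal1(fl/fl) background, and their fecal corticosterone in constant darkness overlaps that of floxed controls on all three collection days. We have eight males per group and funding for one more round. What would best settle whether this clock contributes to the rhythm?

Most people would add mice, but that will not help if BMAL1 is still present, as it often is in paraventricular CRH neurons with one Cre copy. Spend the money intercrossing your heterozygotes. Identify Crh(Cre/Cre); Bmal1(fl/fl) pups by testing for both Crh alleles, and repeat the collections with them. Handle worries about the knock-in by including Crh(Cre/Cre); Bmal1(+/+) controls and confirming that they are normal. Experience elsewhere is inconsistent, so before the full round, co-stain CRH and BMAL1 in your current mice and the first homozygotes.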